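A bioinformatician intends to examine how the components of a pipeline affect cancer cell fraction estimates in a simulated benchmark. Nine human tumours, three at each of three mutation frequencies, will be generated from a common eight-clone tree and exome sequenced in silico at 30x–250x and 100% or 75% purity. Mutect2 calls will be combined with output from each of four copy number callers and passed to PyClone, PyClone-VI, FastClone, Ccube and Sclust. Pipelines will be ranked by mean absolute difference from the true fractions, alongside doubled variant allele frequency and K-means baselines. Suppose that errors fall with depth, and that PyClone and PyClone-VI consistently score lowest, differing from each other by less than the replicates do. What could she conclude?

I would first check whether these exomes give each method what it was built for. PyClone was developed for deeply sequenced, modest sets of mutations, whereas Ccube and Sclust benefit from the many mutations and well-resolved copy number segments of whole genomes. Sparse exomes could therefore favour PyClone. That is a real performance difference for exome users, though, and a lead that persists across mutation frequencies and copy number callers is unlikely to come from one starved condition.

These methods also rely on read counts following simple sampling models and, often, on copy number being shared across tumour cells. Simulated tumours may meet those assumptions better than biopsies do, and one tree at 75–100% purity covers a narrow, favourable range. This could change the ranking in impure or heavily rearranged tumours, but it does not undermine a comparison against known truth within the benchmark.

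She could conclude that, under these simulated conditions, deeper sequencing improves cancer cell fraction estimates, and that the PyClone and PyClone-VI pipelines are the most accurate of those tested by mean absolute error. Their margin over the two baselines shows how much the modelling adds. The results give no practical reason to prefer either on accuracy, so choosing the faster PyClone-VI would be sensible. They do not establish that the two are strictly equivalent or that either recovers the correct eight clones, which this metric does not measure.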